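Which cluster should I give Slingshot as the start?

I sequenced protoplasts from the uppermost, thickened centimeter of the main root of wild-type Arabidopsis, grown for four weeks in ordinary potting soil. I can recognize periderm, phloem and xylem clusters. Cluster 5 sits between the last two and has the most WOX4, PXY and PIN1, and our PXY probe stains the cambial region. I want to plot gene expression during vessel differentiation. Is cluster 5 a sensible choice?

Yes, use cluster 5. I would hesitate with peeled poplar wood, because few initials remain and ray parenchyma, an endpoint, can mimic cambium in both markers and staining. That calls for matching clusters to dissected ray, vessel and fiber transcriptomes before choosing a direction, although experience varies among labs and each dataset needs checking. Your ordinarily grown Arabidopsis lacks rays, so this confusion cannot occur. Run Slingshot from cluster 5 and make the routine check that meristem genes peak early and secondary-wall genes climb toward the vessels.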